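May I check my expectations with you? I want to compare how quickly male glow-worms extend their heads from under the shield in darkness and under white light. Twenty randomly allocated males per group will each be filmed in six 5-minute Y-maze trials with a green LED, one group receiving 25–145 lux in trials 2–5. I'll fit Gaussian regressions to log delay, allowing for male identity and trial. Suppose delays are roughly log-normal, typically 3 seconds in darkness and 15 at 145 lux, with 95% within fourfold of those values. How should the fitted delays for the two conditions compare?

If this analysis gave a wrong answer despite sound randomisation and normal dark trials, one hidden cause could be the end of filming. A male that had not extended his head by 300 seconds would be dropped or assigned the limit. Either choice would shorten the fitted delay, mainly under bright light, and the dark controls would not reveal it.

The stated distribution shows how likely this is. With 95% of delays within fourfold of the typical value, the standard deviation on the natural log scale is about 0.71. Most delays then lie between 0.75 and 12 seconds in darkness and between 3.75 and 60 seconds at 145 lux. The limit is twenty times the slower median, or about 4.2 standard deviations above it, so roughly one bright trial in 100,000 would be cut off. Even a considerably heavier tail would barely affect the fit among 240 trials. Material bias would require a separate population of non-responders, which the stated distribution does not suggest and the videos would readily show.

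A second possibility is that fatigue or habituation could masquerade as a light effect if intensity follows trial order. However, the dark group passes through the same six trials, so the trial term can separate ordinary order effects from illumination. Carry-over from earlier light could contribute to the response at 145 lux, but a large lasting effect should appear in the final dark trial.

The fitted delays should therefore be about 3 seconds in darkness and 15 seconds at 145 lux, a fivefold increase or a difference of about 1.6 natural log units. These back-transformed values are geometric means, equivalent here to medians. With twenty males per condition, a rough 95% interval for the ratio would be threefold to eightfold. Gaussian regression on log delay is appropriate, and a censored model should give essentially the same answer.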